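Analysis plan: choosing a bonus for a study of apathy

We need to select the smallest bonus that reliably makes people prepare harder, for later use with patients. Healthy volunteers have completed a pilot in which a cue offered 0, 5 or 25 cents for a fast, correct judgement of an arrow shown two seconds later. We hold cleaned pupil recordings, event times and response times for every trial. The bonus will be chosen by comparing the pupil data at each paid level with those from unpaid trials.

The fixed two-second delay lets volunteers postpone their effort until the arrow is almost due. Because the pupil lags, little size difference will have accumulated by then. Mean size against a pre-cue baseline could therefore lead us to reject a bonus that works, so we will base the choice on dilation rate.

1. We will locate the final rise in the trace pooled over all bonuses, expected about 700 ms before the arrow, and fix that start before comparing levels.
2. The window will end 300 ms after onset, before cognitive responses to the arrow emerge, or at 200 ms if it could trigger a light reflex.
3. For each volunteer's average at each level, we will calculate slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is pupil size and t is time in seconds.
4. We will select the smallest bonus that reliably steepens the slope relative to unpaid trials.

This window has limited validation, so we will check linearity and whether modest shifts alter our choice. Size will remain a secondary outcome. Faster responses with steeper slopes would support an effort interpretation, although arousal cannot be excluded.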